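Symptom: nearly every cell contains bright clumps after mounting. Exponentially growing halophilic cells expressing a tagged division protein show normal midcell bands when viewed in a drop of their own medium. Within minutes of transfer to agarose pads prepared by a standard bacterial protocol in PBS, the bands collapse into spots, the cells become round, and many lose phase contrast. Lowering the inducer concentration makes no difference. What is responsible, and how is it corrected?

The PBS pads are causing osmotic shock. PBS contains about 0.15 M salt, whereas media for extreme halophiles contain roughly 2 to 4 M. Water rushes in, the cells round up, and their salt-dependent proteins lose their normal organization and clump. In haloarchaea, the S-layer also needs salt and magnesium to remain stable. Loss of phase contrast means the cells are leaking or lysing. Normal bands in medium and the lack of any inducer effect both argue against overexpression.

The correction is to match the pad to the culture:

- Prepare 1 to 1.5% agarose in growth medium or its complete salt base, including magnesium. For Haloferax volcanii, 18% buffered salt water is usual. Salts alone give lower background for snapshots, while time-lapse needs nutrients and inducer.
- If the agarose dissolves poorly, melt it in water first and mix with prewarmed concentrated salts. Two volumes of 2.5% agarose plus three of 30% salt water give 1% agarose in 18%. Cast promptly.
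- Remove PBS and water from all washes and dye dilutions too, since even brief exposure does damage.
- Apply 1 to 2 microlitres of fresh culture, lower the coverslip without pressing, and seal the edges, because evaporation quickly produces salt crystals.

To confirm, image the same culture in a drop of medium and on a new pad, immediately and after twenty minutes. Shape, contrast and midcell bands should be the same in both. Return to the original inducer concentration, and exclude the PBS images from analysis.

If some cells still deteriorate, the pattern helps identify why. Immediate rounding suggests the final salt concentration is still too low, often because the water in the agarose was overlooked. Flattened cells suggest coverslip pressure, while gradual changes starting at the pad edge suggest drying. A softer, thicker pad inside a sealed spacer helps with both. Meanwhile, a shallow sealed chamber of culture in its own medium will serve for snapshots.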